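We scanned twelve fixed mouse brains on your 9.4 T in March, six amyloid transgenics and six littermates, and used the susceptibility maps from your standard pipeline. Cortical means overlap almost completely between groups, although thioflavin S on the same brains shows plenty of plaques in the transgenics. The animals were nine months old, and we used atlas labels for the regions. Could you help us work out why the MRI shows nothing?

Most likely the plaque signal is being cancelled and diluted. Amyloid is diamagnetic and its associated iron is paramagnetic, while standard susceptibility maps show only their sum. Plaques also occupy a small fraction of cortex, so an atlas mean can barely move despite convincing histology.

We would work through the existing data in this order:

1. Check the labels and reference. A little corpus callosum or surface artefact can swamp the effect, so erode the cortical labels by two or three voxels and use the same plaque-poor reference throughout.

2. Calculate R2*, provided the scans were multi-echo. Both sources increase it, so higher R2* with unchanged susceptibility supports cancellation. This is the quickest informative test.

3. Separate the paramagnetic and diamagnetic components with DECOMPOSE, using the original magnitude and phase, ideally with five or more echoes. Voxels much coarser than about 30 µm blur small plaques and can shift its output from diamagnetic towards paramagnetic, so check the voxel size and confirm any apparent iron increase by staining. Chi-separation is an alternative if you also have R2 maps.

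4. Compare the areas richest in thioflavin S, looking at spread and extreme percentiles as well as means, with one value per animal for each measure.

If the groups still overlap, run DAB-enhanced Perls on spare sections to see whether there is plaque iron to offset the amyloid. Six per group will also only reveal large effects. Send us the March scan identifiers and thioflavin images so we can start with the labels and R2*.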